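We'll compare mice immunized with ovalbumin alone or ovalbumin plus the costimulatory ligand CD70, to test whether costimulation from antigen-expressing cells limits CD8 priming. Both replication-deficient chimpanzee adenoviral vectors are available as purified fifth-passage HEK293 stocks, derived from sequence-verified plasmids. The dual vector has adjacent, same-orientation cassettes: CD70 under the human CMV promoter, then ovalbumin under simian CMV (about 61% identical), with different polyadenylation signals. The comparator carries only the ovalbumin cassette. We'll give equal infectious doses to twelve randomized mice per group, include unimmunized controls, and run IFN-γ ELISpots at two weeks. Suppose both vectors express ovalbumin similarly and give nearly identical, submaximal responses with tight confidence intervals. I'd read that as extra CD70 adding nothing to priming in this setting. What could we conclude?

A ceiling could hide a benefit of CD70, but your responses are submaximal. Tight intervals deal with low power, and matched infectious doses and ovalbumin expression make it unlikely that reduced antigen is cancelling a gain. So the two stocks really would be priming alike. What remains is whether they differ in delivering CD70.

The sequence verification applies to the plasmids, whereas the mice receive virus that has replicated through five passages. In the dual vector, two related promoters lie in the same orientation on either side of CD70. Recombination between them would delete CD70 and its polyadenylation signal, leaving ovalbumin under a hybrid promoter. An overall identity of 61% should make that infrequent, but CMV enhancers share short conserved motifs, and even a rare deletion can take over if losing CD70 helps the virus grow. Different polyadenylation signals do not close this route.

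Would any of your checks notice? The deleted virus would be expected to purify, count toward the infectious titer and express ovalbumin normally. It would essentially be your comparator, and would give exactly the result you describe. I can't say that this has happened, but nothing you list shows that the stock makes CD70.

Before immunizing, I would therefore check the actual stock in two ways. Sequence its DNA with long reads spanning both cassettes to estimate the intact fraction, since a PCR within CD70 could be positive in a mostly deleted population. Then infect noncomplementing cells and confirm that most ovalbumin-positive cells display surface CD70.

If both checks pass, you can conclude that added CD70 gives no appreciable gain in the two-week IFN-γ response at this dose. Until then, you could conclude only that the two stocks are similarly immunogenic.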